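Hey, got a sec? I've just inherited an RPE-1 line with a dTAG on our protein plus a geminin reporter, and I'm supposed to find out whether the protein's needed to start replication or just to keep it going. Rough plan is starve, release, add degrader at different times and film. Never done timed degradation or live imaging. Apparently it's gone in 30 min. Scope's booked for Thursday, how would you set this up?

I'd compare degradation before and during S, with EdU as the readout, since geminin can rise without replication starting.

1. Beforehand, confirm the 30-minute depletion by western, trying 500 nM dTAG-13 or dTAGV-1.
2. Plate sparsely on glass Monday, remove serum Tuesday, and restore 10% Thursday.
3. Film every 10 minutes with low light, autofocus, 37°C and CO2. Book about 28 hours, as entry usually spans 14 to 24.
4. For initiation, add degrader at 10 hours and EdU from then until fixation at 26.
5. For progression, add degrader around 22 hours, pulse EdU an hour later for 15 minutes, and fix. Score cells already green for several hours at dosing, since newly green cells may not be replicating yet after starvation. To check whether RPE-1 has this lag, plot EdU against time since turning green in the pulsed DMSO well.

Include matched DMSO wells. Rapid EdU loss in mid-S suggests a progression role. If only early treatment blocks EdU, that suggests initiation, provided cells still turn green. Add a well dosed at release to cover licensing, and confirm fork effects with DNA fibres.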